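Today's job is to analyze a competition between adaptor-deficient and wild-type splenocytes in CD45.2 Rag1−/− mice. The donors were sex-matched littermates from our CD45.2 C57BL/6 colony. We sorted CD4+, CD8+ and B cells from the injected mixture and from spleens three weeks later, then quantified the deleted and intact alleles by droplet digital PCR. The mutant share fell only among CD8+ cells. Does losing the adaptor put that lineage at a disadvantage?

This pattern can appear without any mutation when CD45.1 cells compete against CD45.2 cells in these hosts. The CD45.1 CD8+ population may lead two- to tenfold despite balanced CD4+ and B cells, which makes a matched wild-type baseline essential. Here, though, both donors come from the same CD45.2 litters, and we identified them by the deletion itself. No CD45.1 strain is involved.

I will go ahead normally, dividing each recipient's final mutant-to-wild-type ratio by the injected ratio and averaging the log2 values by lineage. A CD8+ confidence interval below zero supports a competitive defect.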